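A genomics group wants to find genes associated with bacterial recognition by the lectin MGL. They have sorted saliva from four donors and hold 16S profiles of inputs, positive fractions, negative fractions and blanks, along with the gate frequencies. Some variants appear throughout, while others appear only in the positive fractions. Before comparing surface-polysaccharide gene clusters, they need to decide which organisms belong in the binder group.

The usual approach draws binders only from taxa detected in the input, which can remove informative genomes before the comparison begins.

To see why, let a taxon make up a share u of the input and enter the positive gate with probability b. If that gate holds a share f of all events, the taxon's abundance there is p = b × u / f. Hence b = f × p / u.

With f = 0.01, a strong binder is concentrated up to a hundredfold, so it can yield no input reads yet appear after every sort. Its u is then unknown, and a pseudocount would dictate b. The equation also contains no term for origin, so it holds equally for an intact stray skin cell.

Therefore, score well-measured taxa and list recurring positive-only variants separately. Reagent DNA recurs too, so demote those similarly abundant in blanks or cell-number-matched negatives. Culture from both lists, whatever the habitat. Assign strains to the binder group when their staining falls with 100 mM GalNAc and with 10 mM EGTA. Compare the genomes of those very strains, since glycans vary within species, and label untested taxa as unknown.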